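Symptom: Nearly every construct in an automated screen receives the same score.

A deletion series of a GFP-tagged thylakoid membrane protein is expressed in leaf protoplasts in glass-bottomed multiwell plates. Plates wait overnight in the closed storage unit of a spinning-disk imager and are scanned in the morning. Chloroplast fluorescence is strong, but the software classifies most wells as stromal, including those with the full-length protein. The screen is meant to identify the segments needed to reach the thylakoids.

Accepting these scores would label constructs as defective when they may be fully capable of reaching thylakoids. The storage unit is dark, and without light an imported membrane protein can remain in the stroma.

**Immediate check:** Put the plate under growth lights for five hours and rescan. Add cycloheximide to duplicate wells at illumination to ask whether existing protein moves. This rescue is not well documented, so confirm it with fresh cells.

**Correction:** Dispense each washed transfection into two plates in W5. Keep one under the plants' growth light and one dark, both for 12 hours at 22 °C, before loading. Reverse the donors' 12-hour light cycle so that this period is their daytime. Include an inner envelope marker and soluble stromal controls, and score about 16 cells per construct and condition.

**Interpretation:** Use the dark plate to distinguish envelope retention from release into the stroma. Use the lit plate to judge thylakoid delivery, looking for chlorophyll correlation near 0.7 while the stromal control stays distinct. A segment can permit release without supporting delivery. Not every protein need respond to light, so examine the full-length wells first.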